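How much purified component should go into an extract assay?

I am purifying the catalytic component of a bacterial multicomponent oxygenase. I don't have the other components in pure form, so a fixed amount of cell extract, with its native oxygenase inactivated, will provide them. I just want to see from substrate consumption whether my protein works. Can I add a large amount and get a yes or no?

One generous dose is what nearly everyone tries first, but a weak response to it would not give you a reliable no. With iron-deficient oxygenase from Rhodococcus isoprene monooxygenase, about 0.1 mg per mg of lysate protein returns propyne-inactivated lysate to full speed, while 0.25 mg per mg leaves it slower. The surplus perhaps holds scarce partner proteins in unproductive complexes.

Your enzyme may or may not share that behavior, and a few extra tubes will tell you. Set up 0, 0.025, 0.1 and 0.25 mg of your protein per mg of extract protein, each twice. Use identical amounts of extract, and balance the additions with buffer. Run mock-inactivated extract alongside as the reference for normal activity.

Subtract the zero-dose rate and plot what remains against dose. If it is still increasing at the top, try more. If it rises and then drops, work at the lower doses, and use only the proportional stretch for any specific activity. Hold on to your preparation and make the yes-or-no call from the whole curve.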